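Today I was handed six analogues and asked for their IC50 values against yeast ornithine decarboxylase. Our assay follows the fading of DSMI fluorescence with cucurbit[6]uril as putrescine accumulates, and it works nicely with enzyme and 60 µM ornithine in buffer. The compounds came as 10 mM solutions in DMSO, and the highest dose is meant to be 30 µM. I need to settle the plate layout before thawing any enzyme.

The natural first move is to bring every well to 0.3% DMSO and normalise to vehicle. But DMSO takes the dye's place in cucurbit[6]uril. With half the signal gone near 0.056%, I would retain 1/(1 + 0.3/0.056), about a sixth. Active and inhibited wells would both be dim, however carefully I matched them.

So I want no more than about 0.005% at detection. That number is thinly supported, so I will run a solvent series on free dye and on the complex, measuring the drop with saturating putrescine.

My stocks deliver just 0.5 µM within that limit. Unless I can get powders that dissolve in water, I need two plates. The enzyme reactions go in the first, without reporter. Timed samples then go into reporter in the second, diluted at least 60-fold, for immediate reading.

Even complete conversion would leave only 1 µM putrescine, so I will use standards with matching substrate and solvent to choose enzyme amount and timing. Before fitting anything, I want enzyme-free vehicle and compound wells to be bright and to respond normally to a putrescine spike.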